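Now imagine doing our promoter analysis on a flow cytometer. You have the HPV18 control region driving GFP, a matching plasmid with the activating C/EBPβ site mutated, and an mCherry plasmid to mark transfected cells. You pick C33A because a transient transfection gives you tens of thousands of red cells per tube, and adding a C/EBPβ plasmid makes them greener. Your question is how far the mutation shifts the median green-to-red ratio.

Show that your cells activate through the site before you measure the shift. Run both reporters in HeLa too, with a trusted activating-site mutant, and take your estimate where that control dims. In C33A, expect overlapping histograms, however many events you collect, even if HeLa drops about fourfold. The reason may be that C33A has hardly any BRM or BRG1 to assist C/EBPβ. Those greener cells are no guarantee, since flooding them with factor can work indirectly. Experience elsewhere is mixed, so make the comparison yourselves.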